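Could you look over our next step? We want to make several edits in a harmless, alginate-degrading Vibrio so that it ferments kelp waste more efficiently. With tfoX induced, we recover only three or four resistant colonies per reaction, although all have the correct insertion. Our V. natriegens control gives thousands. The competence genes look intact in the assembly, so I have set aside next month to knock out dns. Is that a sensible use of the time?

Try expressing qstR together with tfoX first. Your correct insertions show that the machinery can work, which makes this strain a good candidate. Several uptake and integration genes need QstR as well as TfoX, and its supply often depends on quorum sensing, whose wiring differs among strains. Removing a nuclease would not switch those genes on.

1. Clone qstR downstream of tfoX under the same inducible promoter. Genes from another Vibrio can serve. Retain tfoX, since qstR does very little alone.

2. Run replicate cultures carrying empty vector, tfoX or tfoX-qstR, in both your strain and the control. Give each 300 ng of donor with 3 kb arms matching its own genome.

3. Divide resistant colonies by viable cells, correcting for dilution, and compare log frequencies. For an empty plate, give the detection limit of 1/(viable cells screened).

4. Read a large gain over tfoX as a sign that QstR was limiting. A 100-fold rise is possible, but there is too little evidence to forecast it for your strain. Your control will probably barely move.

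5. If colonies remain scarce, introduce a LuxR-responsive fluorescent reporter. Weak fluorescence in dense culture suggests that the cells are stuck in their low-density state, even with intact genes. Only then try deleting luxO, another thinly supported remedy. Do not count on spent medium as a substitute. Afterward, remeasure fluorescence, transformation, growth on kelp and product yield, because the deletion affects many genes.

6. If that fails or does not apply, compare competence transcripts in induced and uninduced cells. If most hardly rise, choose another host. If they rise normally, return to your Dns idea, since extra QstR may not overcome donor degradation. This order reflects cost, and which fix gives more remains unknown.

Finally, since you need several edits, measure how often selected colonies also acquire an unselected change under your best condition.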